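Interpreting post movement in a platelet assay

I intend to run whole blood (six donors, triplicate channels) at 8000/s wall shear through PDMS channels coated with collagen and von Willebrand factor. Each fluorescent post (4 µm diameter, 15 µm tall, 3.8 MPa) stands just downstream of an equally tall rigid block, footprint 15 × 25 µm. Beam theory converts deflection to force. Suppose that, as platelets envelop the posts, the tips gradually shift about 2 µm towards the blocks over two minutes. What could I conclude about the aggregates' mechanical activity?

The size of the force follows from the post's stiffness. For a cylindrical cantilever loaded at its tip, k = 3πEd⁴/(64L³), which gives about 42 nN/µm. A 2 µm shift therefore corresponds to roughly 85 nN. Single platelets can pull with forces from a few to tens of nanonewtons, so this is well within reach of a small aggregate.

The main competing explanation is fluid drag. With blood viscosity near 3.5 mPa·s, wall stress is about 30 Pa. Acting over the post's roughly 190 µm² surface, that gives a force of order 5 to 10 nN before allowing for shelter by the block. A growing aggregate catches more flow, but this pushes it downstream, away from the block, and would slightly mask contraction. Reverse flow behind the block would have to supply tens of nanonewtons, which is implausible at a local Reynolds number of roughly one or below. Flow alone would also bend a bare post almost immediately, whereas this movement develops as platelets accumulate.

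The conversion is less certain than the direction. Deflection is only about 13% of post height, so linear beam theory is adequate, but platelets may pull along the shaft. A uniformly distributed load would need about 2.7 times the total force to produce the same tip movement.

The aggregates can reasonably be concluded to be actively contracting, bridging block and post and drawing them together against the flow. The net tip-equivalent force reaches roughly 85 nN per post over two minutes, and describes the whole aggregate.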